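A specification controls only what it measures, so results can follow a material's source. I have been reading about two examples.

Amylase lots with the same labelled activity can give very different values for digestion-resistant starch in one wholemeal flour, even while kit controls pass. Possibly something in the flour hinders certain lots, leaving extra starch to be counted.

Albumin, meanwhile, yields slightly brighter fluorescent gold clusters when it has not been defatted. Its bound fatty acids help, probably by stiffening the clusters' surroundings or lowering their polarity, and protein purity says nothing about them.

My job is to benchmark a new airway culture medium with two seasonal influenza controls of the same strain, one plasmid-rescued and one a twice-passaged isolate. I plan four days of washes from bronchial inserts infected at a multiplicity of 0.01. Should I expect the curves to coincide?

Again I have one name covering two preparations, whose unmeasured contents may shift the outcome. Titer is my labelled activity, and defective interfering particles are probably my fatty acids. Neither analogy supplies a direction, but sparse influenza evidence says that the isolate may run low. I might then blame the medium for supporting isolates poorly.

So I can't count on agreement at 0.01. An isolate can lag there and at 0.1 while matching rescued virus at 0.001. I'll run all three in one batch, in triplicate, take 0.001 as my benchmark, and regard a lag only at higher doses as probably the stock's doing.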